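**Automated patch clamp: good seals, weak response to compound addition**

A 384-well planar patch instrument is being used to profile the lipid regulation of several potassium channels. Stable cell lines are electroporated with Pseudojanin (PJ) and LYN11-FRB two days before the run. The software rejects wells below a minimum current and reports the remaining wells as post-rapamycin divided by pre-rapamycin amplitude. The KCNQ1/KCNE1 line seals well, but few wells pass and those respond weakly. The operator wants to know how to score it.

**Likely cause:** PJ does not need rapamycin to be active. When expressed with its anchor, it can shut down most of a highly PIP2-sensitive current before cells reach the chip. The amplitude filter discards the most affected cells, and the ratio conceals losses in the rest. This is not seen in every laboratory or with every channel, so confirm it for each line.

**Diagnosis:**

1. Load the same plate with channel-only cells and cells given dead PJ plus anchor, PJ plus anchor, or PJ alone. Include each single-activity variant plus anchor to distinguish PIP2 from PI4P effects.
2. Sort the transfected cells by fluorescence before loading, since the instrument captures cells blindly. Turn off the minimum-current filter, but keep the seal-quality criteria.
3. Collect at least 10–25 good wells per group in rapamycin-free solution, at a fixed interval after whole-cell access.
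4. Export raw end-of-pulse and peak tail amplitudes, and divide by capacitance. Use single-hole chips so that each value belongs to one cell.
5. For every voltage, compute basal inhibition = 1 − (mean test density / mean dead-control density). This number determines whether the software's ratio can be trusted.
6. Check dead PJ plus anchor and PJ alone against channel-only wells. Estimate the anchor's contribution from PJ with and without it.

**Action:** Where starting densities agree, score rapamycin ratios against dead-control wells read at the same time. Where density is already low, report that reduction and label the ratio as a property of the remaining current. Do not score the line as insensitive from its ratio. For acute depletion, consider a voltage-sensitive phosphatase, or try less PJ or a shorter expression period and repeat the diagnosis.

**Confirmation:** Assay surface and total channel protein, including an export blocker as a positive control, to learn whether the channels are present but silent. Membrane localisation of a PIP2 probe does not establish a normal baseline, and currents alone provide only indirect evidence of lipid loss.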